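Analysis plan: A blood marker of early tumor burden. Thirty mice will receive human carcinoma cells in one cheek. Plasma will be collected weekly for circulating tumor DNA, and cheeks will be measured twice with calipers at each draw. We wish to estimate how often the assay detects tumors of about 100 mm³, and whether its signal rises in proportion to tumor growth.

Reference volumes will come from CT at every draw. Calipers include normal cheek muscle, so even duplicate readings of 100 mm³ can represent almost no tumor, making a sound assay appear insensitive. Software will register each head to its mirror image and quantify the injected side's surplus tissue. Size categories and growth ratios will use only these volumes, with baselines well above rescan error. Because validation is limited, we will check the detection floor in uninjected mice. Without scans, we will report detection by day after implantation and omit growth ratios.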